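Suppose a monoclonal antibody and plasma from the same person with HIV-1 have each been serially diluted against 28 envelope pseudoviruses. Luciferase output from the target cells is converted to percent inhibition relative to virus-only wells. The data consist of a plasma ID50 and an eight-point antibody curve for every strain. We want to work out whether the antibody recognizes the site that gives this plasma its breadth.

Virions within a strain can differ, for example in glycosylation. If only T percent are susceptible, inhibition at concentration c is y = T/[1 + (m/c)^h], with midpoint m and slope h. For T below 50, y = 50 has no solution, so IC50 scoring misses even a correctly targeted antibody.

Setting y = 20 gives IC20 = m × [20/(T − 20)]^(1/h), provided T exceeds 20. When several plateaus are low, score all strains this way within the tested range, checking that irrelevant antibodies stay negative and weak ones narrow. Overlap with plasma and a strong negative rank correlation with ID50 support shared specificity.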